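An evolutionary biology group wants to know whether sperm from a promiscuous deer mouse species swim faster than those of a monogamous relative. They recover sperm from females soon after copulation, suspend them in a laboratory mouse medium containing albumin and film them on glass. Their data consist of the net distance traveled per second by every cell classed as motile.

Suppose free cells advance at mean speed v, while a share f beat with their heads stuck throughout filming. The recorded mean is approximately f × 0 + (1 − f) × v. Tethering half the cells thus halves the apparent speed, and unequal stickiness can mimic a species difference. Discarding stuck cells may select unusual swimmers, so the remedy is to make f small.

Albumin cannot be assumed to do that, since most fresh ejaculated laboratory mouse sperm adhere despite it. Whether deer mouse sperm behave likewise needs a direct test.

Dry a thin layer of 0.5–1% agarose onto both glass faces, assemble with 100 µm spacers and rehydrate with medium at 37°C. For each species, film one fresh ejaculate on both coated and plain glass, scoring brief and lasting attachment. Epididymal cells could give false reassurance. Seek around 10% attachment or less with normal tail movement, trying poly-HEMA if agarose fails. On the validated surface, record at a short, fixed time after copulation, estimate v from unattached tracks and give each male's attached share alongside it.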